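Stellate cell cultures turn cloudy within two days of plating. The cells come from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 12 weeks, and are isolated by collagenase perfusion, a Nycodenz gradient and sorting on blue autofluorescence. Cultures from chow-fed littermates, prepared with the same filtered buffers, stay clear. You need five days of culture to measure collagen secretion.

**Likely cause.** Gut bacteria have probably reached the diseased liver before dissection, so refiltering buffers or cleaning the hood will not help.

**Remedy.** Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the digestion, wash, gradient, staining and sorting buffers. Only the initial EGTA perfusion goes without. Keep antibiotics in the medium too, because some bacteria may survive. These working doses have untested effects on longer cultures, so treat the littermates' cells identically.

**Confirmation.** Plate one diet preparation, one chow preparation and a buffer-only well, and inspect them daily. Growth confined to the diet preparation implicates the tissue, which you can check by liver 16S qPCR.

**Also check the gate.** Roughly a third of the gradient cells may be enlarged, fragile and rich in droplets that also fluoresce green. A blue gate can mix them with quiescent cells. Set a green gate against chow under 488 nm excitation, and sort with a 100 µm nozzle at 25 psi. They appear to be stellate cells, but co-stain for desmin, CD45 and F4/80 to check for macrophages.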